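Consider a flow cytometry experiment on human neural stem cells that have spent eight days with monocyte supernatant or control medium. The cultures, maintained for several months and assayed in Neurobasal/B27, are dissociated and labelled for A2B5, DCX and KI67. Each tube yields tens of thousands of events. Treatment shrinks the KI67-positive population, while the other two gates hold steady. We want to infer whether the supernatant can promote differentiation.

As a simple model, write each gated percentage as baseline + signal(dose) × responsiveness(base, passage) + noise. Subtracting the control leaves the product of signal and responsiveness, plus noise. A difference near zero can thus mean that either factor is small, and collecting more events cannot separate them.

Responsiveness also differs by marker. Neurobasal/B27 can bring it near zero for DCX and A2B5, and extended passaging can do so for A2B5, while KI67 keeps responding. Hence KI67 cannot calibrate the other gates.

It follows that we must hold the signal fixed and vary responsiveness. Take cells below passage 10, and divide one supernatant batch between KnockOut DMEM/F-12 and Neurobasal, both with 2% B27. Apply 5%, 12.5% and 25% for eight days, against equally incubated cell-free medium. A product appears statistically as an interaction, so fit:

percent positive ~ conditioning × basal medium × dose + (1 | experiment)

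Examine the terms containing both conditioning and base. Finally, a known inducer in each base checks that the markers can rise, which a credible null requires. The medium effect rests on one line and has no known mechanism, so verify it in yours.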